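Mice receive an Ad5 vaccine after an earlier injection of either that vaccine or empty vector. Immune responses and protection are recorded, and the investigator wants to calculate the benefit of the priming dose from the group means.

Simply subtracting these groups usually overstates the benefit, because prior Ad5 typically reduces or abolishes antibody and CD8 responses to encoded antigens. Write the mean log responses as A for vaccine-first, C for empty-first and B for buffer-first. Then A − C = (A − B) − (C − B), so suppression masquerades as benefit. Include B and report A − B. Antibodies occasionally rise instead, with fiber-displayed epitopes or, for unclear reasons, Friend virus antigens. Since labs' findings differ, check C − B separately for antibodies, T cells and protection.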